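Counting macrophages in a living zebrafish is the purpose of the reporter mpeg1:mCherry, and I'd like you to think about it before we meet. At tail wounds it marks certain neutrophils as well. Sharper imaging won't correct the count, whereas an independent neutrophil label will.

Skin researchers have similar trouble with Lrig1-CreER. Supposedly confined to upper fibroblasts in mouse embryos, it marks deeper ones after efficient induction, possibly through weak expression. They may then reject a perfectly good animal as leaky. In both fields, real signal turns up beyond its accepted boundary.

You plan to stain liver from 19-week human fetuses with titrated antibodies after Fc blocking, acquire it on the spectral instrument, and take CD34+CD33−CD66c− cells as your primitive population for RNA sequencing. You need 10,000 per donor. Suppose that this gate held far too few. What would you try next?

Your definition of "primitive" depends on boundaries drawn in postnatal marrow, and cells at another stage needn't respect them. Stem cells could be your neutrophils or deep fibroblasts, classed as myeloid because they share a label. You might discard them, or dismiss a sound stain as faulty.

Broad expression of both CD66c and CD33 is what you should expect on CD34+ cells in liver of this age. So please don't slide the threshold upward to make the main peak negative. Fix it with fetal fluorescence-minus-one controls, checking unmixing and a second clone if you doubt it. Then identify CD34+CD38−CD45RA− cells bearing CD90 and CD49f, and see how many your two exclusions reject in each donor. Unless hardly any are lost, abandon those exclusions and sort on the stem cell markers.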